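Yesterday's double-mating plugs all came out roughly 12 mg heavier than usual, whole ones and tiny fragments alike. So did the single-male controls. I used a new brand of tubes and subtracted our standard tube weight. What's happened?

The new tubes are almost certainly about 12 mg heavier than your standard tube weight. A constant excess regardless of plug size or treatment points to the tare.

1. Weigh ten empty tubes of each brand to confirm it. If they match, check the balance's zero and test it with a check weight.
2. If the new tubes are consistent, recalculate yesterday's results using their mean weight, and note the correction.
3. For tiny fragments, variation between tubes could swamp the sample, so transfer the contents, then clean, dry and weigh each original tube. Subtract that from yesterday's gross weight. If those tubes are gone, flag the values as approximate.

From now on, preweigh each tube after labelling it, since weights vary even within a brand.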